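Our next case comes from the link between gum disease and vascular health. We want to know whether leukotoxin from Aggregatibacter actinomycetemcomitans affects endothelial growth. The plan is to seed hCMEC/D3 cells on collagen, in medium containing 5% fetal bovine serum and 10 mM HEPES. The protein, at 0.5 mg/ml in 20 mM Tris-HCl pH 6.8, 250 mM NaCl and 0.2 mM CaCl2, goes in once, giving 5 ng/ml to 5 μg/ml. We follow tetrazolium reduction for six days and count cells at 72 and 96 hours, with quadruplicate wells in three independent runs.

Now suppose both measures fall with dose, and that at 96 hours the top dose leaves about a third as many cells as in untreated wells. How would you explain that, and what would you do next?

Since your comparison is with untreated wells, the storage buffer deserves a quick calculation, because it could rise along with the dose. Your top dose is a hundredfold dilution, contributing 0.2 mM Tris, 2.5 mM NaCl and 2 µM calcium. In medium already containing physiological salt and 10 mM HEPES, those changes are far too small to cost you two thirds of the cells. The falling counts also show that the tetrazolium result reflects more than altered metabolism.

A more reasonable question is whether the activity belongs to leukotoxin, since its best-known receptor, LFA-1, is a leukocyte protein. Endotoxin or the organism's cytolethal distending toxin could accompany it, depending on the purification. Trace endotoxin is more likely to activate human endothelial cells than to reduce their numbers this much. The distending toxin can arrest growth at low concentrations, but nothing you describe indicates that it is present. Meanwhile, 5 µg/ml is well above what kills susceptible leukocytes, so a less efficient action on another cell type is plausible.

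I would read this as a real, dose-dependent reduction in endothelial growth or survival, most likely caused by leukotoxin. A third as many cells does not mean that two thirds died, because losing about 1.6 doublings over four days would give the same result.

Next, I would separate arrest from death at 24, 48 and 72 hours, using EdU incorporation with DNA content, and annexin V with a viability dye. Collect the floating cells too, and compare counts with the number present at dosing. Include a leukotoxin-neutralising antibody or an immunodepleted preparation to confirm the attribution, with matched buffer as the reference. If that restores growth, check for CD11a and CD18 before assuming that the leukocyte mechanism applies.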